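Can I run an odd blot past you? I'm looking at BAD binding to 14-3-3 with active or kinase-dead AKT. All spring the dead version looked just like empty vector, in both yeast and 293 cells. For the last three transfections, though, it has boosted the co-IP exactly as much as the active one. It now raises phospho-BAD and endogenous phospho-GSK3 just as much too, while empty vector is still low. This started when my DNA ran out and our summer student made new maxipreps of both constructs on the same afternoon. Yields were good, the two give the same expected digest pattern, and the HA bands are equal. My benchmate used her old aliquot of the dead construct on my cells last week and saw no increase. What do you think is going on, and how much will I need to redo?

Your new kinase-dead maxiprep is almost certainly active AKT. It raises endogenous phospho-GSK3, the change coincides with the new DNA, and your benchmate's aliquot behaves properly in your cells. A point mutation usually changes neither the digest nor the HA band, so those checks wouldn't catch it.

Most likely both cultures were started from the active construct, or one prep went into both tubes. A simple label swap doesn't fit, because your active tube still works. The next possibility is a mixture of the two plasmids, which could give a full response if your readout saturates. Less likely, the stock the student started from was already mislabelled.

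Send both new preps and the old aliquot for whole-plasmid sequencing, and check the inactivating mutation, usually K179M in AKT1, along with any activating features. Ask for the raw reads, since a consensus can hide a mixture. A Sanger read across that codon also works: lysine means the wrong plasmid, and double peaks mean a mix. If the dead prep comes back clean, transfect it beside the old aliquot using fresh dilutions, in case your working tube is the culprit.

Meanwhile, set the suspect DNA aside and retransform a microlitre of your benchmate's. Prep from a single colony, sequence the finished maxi, and make a new glycerol stock. Check the student's source stock before anyone uses it again, and warn anyone who borrowed the prep.

You only need to redo those three transfections, plus anything else that used the new dead DNA. The spring yeast and 293 results stand. The recent active versus empty comparisons should also hold once that prep is confirmed, but repeat all three conditions together so that the figure has its controls on the same blot. Blot a little lysate for HA and phospho-GSK3 before committing to each IP. Allow about two to three weeks, including the new DNA.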